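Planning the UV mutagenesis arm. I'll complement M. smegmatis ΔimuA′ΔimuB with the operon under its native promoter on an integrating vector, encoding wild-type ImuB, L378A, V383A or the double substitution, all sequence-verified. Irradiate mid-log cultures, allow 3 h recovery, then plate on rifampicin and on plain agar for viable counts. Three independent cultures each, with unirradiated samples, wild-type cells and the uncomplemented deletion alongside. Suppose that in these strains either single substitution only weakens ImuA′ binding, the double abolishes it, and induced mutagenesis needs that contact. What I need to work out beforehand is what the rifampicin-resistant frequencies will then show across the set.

The main interpretive risk is that the substitutions reduce ImuB abundance, so that failure to complement reflects too little protein. That would require substantial depletion. Two alanines in a short interaction motif outside the folded core are unlikely to cause it, and the promoter and integration site are matched. An immunoblot after UV would support your attribution, but the double should fail under your premise regardless.

Recovery time also matters, because three hours is only about one generation, and new rpoB mutations must be fixed and expressed before selection. This may reduce the absolute yield, but it should affect the proficient strains similarly and leave a detectable induction. Dividing by viable counts after recovery accounts for differences in UV killing.

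Weaker binding need not translate proportionally into weaker mutagenesis. If induced protein concentrations are high enough, a single mutant could still assemble enough complex to work almost normally.

Expect wild-type cells and the wild-type complement to show a clear UV-induced rise in rifampicin-resistant frequency, roughly tenfold as an order of magnitude. The double mutant should resemble the uncomplemented deletion, with little or no rise. L378A and V383A should each retain induction, most likely at an intermediate level, although either could approach wild type and their order cannot be predicted. Unirradiated frequencies should be low and similar throughout. The decisive comparison is the double against the wild-type complement and the deletion, and near-normal singles would not contradict a requirement for the contact.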